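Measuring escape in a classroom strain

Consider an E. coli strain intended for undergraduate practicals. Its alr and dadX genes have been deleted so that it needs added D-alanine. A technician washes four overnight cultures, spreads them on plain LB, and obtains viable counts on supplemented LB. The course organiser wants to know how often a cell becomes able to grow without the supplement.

A plate counts only those escapees that can survive on it. A mutant making barely enough D-alanine may build a wall too weak for LB, yet form a colony on osmoprotective agar. The resulting undercount can be around tenfold. That estimate comes from few strains, and the media also differ in nutrients, so the gap must be measured and its osmotic explanation remains unproven.

Protective agar is made from two separately autoclaved solutions, combined equally. One contains 75 g/L brain-heart infusion and 20 g/L agar. The other contains 200 g/L sucrose and 10 mM magnesium sulfate.

Each washed culture is plated on this agar and on LB, with companion plates containing 200 µg/mL D-alanine for viable counts. Incubation continues at 37°C until no new colonies emerge. Candidates are confirmed on the selective agar that produced them, since transfer to LB could kill true escapees.

Escape frequency equals confirmed escapees divided by viable cells plated. Both frequencies are reported with confidence intervals, and the larger is used to describe containment.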